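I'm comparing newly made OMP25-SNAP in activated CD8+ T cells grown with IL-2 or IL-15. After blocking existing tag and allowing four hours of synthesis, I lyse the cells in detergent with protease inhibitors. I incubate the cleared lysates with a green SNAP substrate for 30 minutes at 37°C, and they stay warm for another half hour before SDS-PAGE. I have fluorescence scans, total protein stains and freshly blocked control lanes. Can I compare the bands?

Rejecting these gels because of the extra warm half hour would waste usable data. Such a delay matters in intact activated T cells, where mitophagy removes labeled protein and makes rapid turnover resemble weak synthesis. You lysed the cells before labeling, so nothing could deliver the label to lysosomes.

Quantify as usual. Confirm that the bands are unsaturated, subtract local background, divide by total lane protein and subtract the equivalent value for the freshly blocked control. Compare the cytokines across biological replicates, reporting new reporter present at lysis.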